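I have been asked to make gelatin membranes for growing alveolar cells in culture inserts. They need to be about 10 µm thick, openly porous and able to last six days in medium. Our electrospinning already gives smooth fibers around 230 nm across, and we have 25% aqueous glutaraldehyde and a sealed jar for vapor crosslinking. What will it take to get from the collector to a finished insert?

That jar will be humid enough to fuse bare gelatin, even on a frame. I'll first spin about 175 µm of polyvinylpyrrolidone (PVP) fibers, spin the gelatin on top, and expose both together for 90 minutes in the hood. The PVP will collapse into a film. I would have expected that to flood the pores, but it seems to absorb moisture while the gelatin keeps its shape and diameter. I can then clamp the supported membrane dry, dissolve the PVP and quench with glycine. The evidence is limited, so I'll image an unbacked control too.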